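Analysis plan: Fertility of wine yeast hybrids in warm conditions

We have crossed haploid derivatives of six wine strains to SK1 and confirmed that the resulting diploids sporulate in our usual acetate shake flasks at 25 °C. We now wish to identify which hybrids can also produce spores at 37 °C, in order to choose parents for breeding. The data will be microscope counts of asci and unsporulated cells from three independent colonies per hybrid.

The primary outcome will be the fraction of cells forming tetrads after ten days at 37 °C on plates (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar), from two counts of at least 200 cells. Controls at 25 °C will also use plates. Near the upper temperature limit, liquid culture can almost abolish sporulation in a strain that does well on agar, so flasks alone could wrongly exclude fertile hybrids. Because the advantage is unconfirmed for these crosses, we will pilot both methods and keep whichever yields more tetrads for breeding.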